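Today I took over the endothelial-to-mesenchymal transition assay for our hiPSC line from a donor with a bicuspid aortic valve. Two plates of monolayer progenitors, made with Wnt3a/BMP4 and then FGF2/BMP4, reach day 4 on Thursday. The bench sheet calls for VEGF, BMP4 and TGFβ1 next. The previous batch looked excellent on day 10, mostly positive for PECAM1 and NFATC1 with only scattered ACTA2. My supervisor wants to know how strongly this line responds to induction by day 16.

The response will be a difference between two day-16 wells, and I know nothing yet about the untreated one. BMP4 and TGFβ1 promote the transition, which probably explains why cells raised on them can look excellent and later convert spontaneously. I could wrongly call this donor a weak responder.

On Thursday I will therefore leave both out, along with FGF2. I will seed 100,000 cells/cm² on Matrigel in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for one day, and feed on alternate days. Flow cytometry on day 10 should show roughly 85–90% PECAM1-positive cells. Controls will then continue on the full VEGF dose, as lower doses are unproven. Induced wells will get E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.

Support for this recipe is narrow and other groups' outcomes vary, so our line needs its own check. Day-16 controls must resemble day-10 cells in shape, PECAM1 and nuclear NFATC1, without much increase in COL1A1 or POSTN. I would expect ACTA2 in about one control cell in seven and half of induced cells.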